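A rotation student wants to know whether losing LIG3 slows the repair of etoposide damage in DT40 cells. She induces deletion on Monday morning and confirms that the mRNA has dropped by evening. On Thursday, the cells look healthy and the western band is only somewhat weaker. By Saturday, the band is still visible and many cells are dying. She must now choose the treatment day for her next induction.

**1. What should determine the day?**

She should treat when ligase activity has bottomed out but apoptosis has not risen, probably Thursday. Activity typically vanishes well before the band, so waiting for a clean blot misses the opportunity. Evidence across laboratories is mixed, so she should check activity and apoptosis daily through Saturday, adding Thursday evening.

**2. How can she measure that activity?**

She lyses cells with three hypotonic freeze-thaws, extracts with 500 mM KCl, clarifies, and dialyzes. She incubates 0.5 to 2 µg with 50 ng cohesive-ended linear plasmid for one hour at 25°C in 20 µl (20 mM HEPES at pH 7.5, 80 mM KCl, 10 mM MgCl2, 1 mM ATP, 1 mM DTT). After deproteinization and electrophoresis, she calculates products/(products + linear substrate) and compares it with diluted controls. True loss persists with 5 µg extract and reverses with about 5 ng purified LIG3.

**3. Does an inactive extract predict failed repair?**

No, it does not. The tube reaction mostly reflects LIG3, whereas intact cells mend most double-strand breaks with LIG4 and can use LIG1 for alternative joining. She must measure cellular repair separately.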